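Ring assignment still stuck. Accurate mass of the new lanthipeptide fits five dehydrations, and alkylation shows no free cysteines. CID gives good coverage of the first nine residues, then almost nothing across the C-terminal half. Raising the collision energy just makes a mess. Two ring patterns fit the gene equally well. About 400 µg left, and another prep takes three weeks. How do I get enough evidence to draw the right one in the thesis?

My best bet is partial ring opening, since overlapping thioethers would explain the silent region.

1. I'll try nickel boride desulfurization on 20 µg portions, using NiCl₂ and NaBD₄ in deuterated methanol and water, after rehearsing on nisin. Complete opening locates bridged residues by their deuterium, while MS/MS of partly opened species from early time points can reveal pairings.
2. If that's ambiguous, I'll put 300 µg into a 1.7 mm cryoprobe for TOCSY and NOESY, looking for contacts between β protons across each sulfur. The sample is recoverable.
3. My fallback is individual Cys to Ala mutants, if expression allows, remembering that mutations can redirect cyclization.

Today I'll start the backup prep and list the fragments that distinguish the patterns. Without diagnostic evidence, the thesis shows both.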